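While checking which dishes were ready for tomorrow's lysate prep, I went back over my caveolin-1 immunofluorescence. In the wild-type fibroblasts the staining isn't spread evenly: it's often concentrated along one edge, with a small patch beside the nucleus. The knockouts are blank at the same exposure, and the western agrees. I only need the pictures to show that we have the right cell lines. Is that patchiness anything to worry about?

No, that's a normal caveolin-1 pattern in fibroblasts. With blank knockouts at the same exposure and a western that agrees, you have good evidence that the lines are right, so go ahead with tomorrow's lysates.

Both features have ordinary explanations:

- The bright edge reflects the uneven distribution of caveolae. They tend to gather at the rear of polarized or migrating fibroblasts, so this is especially noticeable in subconfluent cultures.
- The patch beside the nucleus is most likely caveolin-1 in the Golgi region, including newly made protein on its way to the surface. Its prominence depends on the antibody, fixation and permeabilization, so your pictures may not exactly match published ones.

You don't need to repeat the staining or add a Golgi marker for this purpose. Save a representative field of each line with identical acquisition and display settings, and include the nuclear or transmitted-light channel if you have it, so it's clear that the blank knockout field contains cells. Keep those with the western and a note of the passage numbers.

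For the prep, harvest both lines at similar confluence, since density can affect caveolin-1 levels. If you'll be blotting for total caveolin-1, use an SDS-containing buffer or add about 60 mM octyl glucoside, because cold Triton alone leaves much of it in the pellet.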